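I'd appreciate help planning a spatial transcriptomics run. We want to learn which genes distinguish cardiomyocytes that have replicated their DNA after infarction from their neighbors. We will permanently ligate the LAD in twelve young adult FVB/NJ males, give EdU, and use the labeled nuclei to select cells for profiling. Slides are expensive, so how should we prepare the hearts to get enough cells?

Your yield depends heavily on when you inject. First-week EdU would leave almost nothing to profile, because it catches about a tenth or less of the labeling seen at this model's peak, around days 12–15. Even then, only about 2% of infarct zone and 0.5% of border zone cardiomyocyte nuclei label. Finding 100 targets therefore means screening roughly 5,000 or 20,000 cardiomyocyte nuclei, respectively, identified with a Tnnt2 intronic probe. Budget slides accordingly, give 200 µg intraperitoneally daily on days 12–15, and collect on day 17.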